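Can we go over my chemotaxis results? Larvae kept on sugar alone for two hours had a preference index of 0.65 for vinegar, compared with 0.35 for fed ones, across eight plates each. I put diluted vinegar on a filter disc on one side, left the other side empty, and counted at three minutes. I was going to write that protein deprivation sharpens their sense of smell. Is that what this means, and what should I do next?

Not quite. Your result suggests that two hours on sugar increases accumulation near vinegar, but it doesn't yet show sharper smell or a role for protein. My first suspicion is locomotion: larvae kept off food can crawl faster and straighter, so more may arrive within three minutes. Concentrated sugar, around 20% sucrose, can also make them thirsty, which itself can speed crawling. They may also be more motivated by a food odor they detect equally well. And with the other side empty, they could be seeking moisture.

Next, repeat it with a water disc opposite, alternate the sides, and include plates with water on both. Film the runs, measure speed, and score at three, five and ten minutes. If fed larvae catch up, the difference is mostly arrival time. If the water disc removes the gap, it was probably moisture.

If your sugar was concentrated, also give some sugar-fed larvae 15 minutes on water-soaked paper, which restores water but not protein. Remeasure both speed and preference, since they may have different causes. Whichever returns to fed levels probably reflected thirst.

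To test protein, compare sugar alone, the same sugar concentration plus casein or amino acids, and normal food, all handled identically and rinsed briefly. Avoid yeast here, since its odor could itself alter the vinegar response.

If the effect survives, run a vinegar dilution series and a second attractant such as ethyl acetate. Responses at lower concentrations would support greater sensitivity, though showing that it arises in the sensory neurons takes imaging or recording. Keep plates as your replicates, spread over several days.

For now, I'd write, "Larvae held on sugar for two hours showed a higher preference index for the vinegar side at three minutes than fed controls (0.65 versus 0.35, eight plates each)."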